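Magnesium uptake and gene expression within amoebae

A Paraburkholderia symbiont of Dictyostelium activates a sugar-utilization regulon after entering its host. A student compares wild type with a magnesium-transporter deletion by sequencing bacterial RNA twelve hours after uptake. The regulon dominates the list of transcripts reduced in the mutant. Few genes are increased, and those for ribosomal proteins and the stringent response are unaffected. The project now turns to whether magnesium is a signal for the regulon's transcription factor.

The customary approach treats normal housekeeping transcripts as proof of an active cell and proceeds to the transcription factor. Yet a cell that has stopped making new products can retain normal RNA proportions. Its apparent defects are then simply the genes that wild type has meanwhile switched on.

The deciding experiment challenges the bacteria with an irrelevant signal inside the amoebae. Introduce an anhydrotetracycline-responsive fluorescent construct into each strain and validate it in medium. Treat one set of amoebae just after uptake, to establish that the construct works there, and another at twelve hours. Use vehicle-treated sets to define positive fluorescence, and count all bacteria with an independent stain. Express positives as a fraction of that total for each replicate, and plate in parallel to exclude death.

Loss of an initial response in viable mutants, with wild type still responding, indicates quiescence. Persistence supports examining specific regulation or local conditions. An unresponsive wild type makes the assay uninformative. Because the precedent is a single species in macrophages, neither outcome should be presumed. Meanwhile, report only that the regulon's expression is reduced.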